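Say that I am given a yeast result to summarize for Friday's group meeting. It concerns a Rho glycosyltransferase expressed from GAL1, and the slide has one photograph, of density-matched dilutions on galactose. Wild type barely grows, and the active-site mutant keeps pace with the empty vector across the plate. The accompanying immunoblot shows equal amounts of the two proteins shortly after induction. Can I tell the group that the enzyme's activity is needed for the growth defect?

I should report the galactose result as it stands. That plate becomes uninformative when it stops both wild type and catalytic mutant, as happens with certain Rho-modifying enzymes. I would then have to look for the difference on glucose before drawing any conclusion. Here the mutant grows like the vector, so galactose already separates the two forms, and the blot shows that the mutant is no less abundant. The slide contains everything the argument needs. On Friday I'll say that growth inhibition under inducing conditions depends on catalysis.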